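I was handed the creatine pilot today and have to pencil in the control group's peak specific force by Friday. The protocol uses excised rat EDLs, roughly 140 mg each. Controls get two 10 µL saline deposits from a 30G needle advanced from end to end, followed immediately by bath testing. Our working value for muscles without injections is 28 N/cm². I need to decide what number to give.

The words that matter are "from end to end." Two such tracks should cost about 30% of maximal force, however slim the needle looks beside the muscle. I'll put down 0.7 × 28, or roughly 20 N/cm². The puncturing does the harm, so using less saline is unlikely to rescue anything.

Support for that factor is slight. I'll check it with time-matched intact, dry-needle and saline muscles, expecting the last two to agree. I'll stimulate at 100–200 Hz because twitches could hide the deficit, and then adopt our measured ratio.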